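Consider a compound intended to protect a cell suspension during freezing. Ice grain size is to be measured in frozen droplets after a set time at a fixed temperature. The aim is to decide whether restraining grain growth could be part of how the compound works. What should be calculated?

A rushed calculation would treat compound/buffer ≈ 1 as excluding inhibition. But grain size comes from the whole mixture: hyaluronate and sheep red cells reduce it together, though neither visibly does separately. For any other pairing, therefore, measure the compound's effect in both backgrounds:

R₀ = size with compound / size in buffer.

R₁ = size with compound and cells / size with cells.

Use the working dose and cell density, and verify that a known inhibitor lowers both ratios. If R₁ is clearly below 1, keep the mechanism under consideration, whatever R₀ says.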